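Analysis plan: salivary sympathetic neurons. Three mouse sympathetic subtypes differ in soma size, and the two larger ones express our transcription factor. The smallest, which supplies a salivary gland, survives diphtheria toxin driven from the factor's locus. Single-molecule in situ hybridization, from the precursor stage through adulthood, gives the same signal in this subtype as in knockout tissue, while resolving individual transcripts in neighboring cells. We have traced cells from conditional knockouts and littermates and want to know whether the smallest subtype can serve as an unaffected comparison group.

We will use the smallest subtype as the comparison group and predict no direct effect of deletion on it.

Survival alone would not justify that choice. A weakly active locus may make too little toxin to kill a cell while making enough transcription factor to shape it. In such cases, deletion can shrink even the smallest subtype along with its relatives and weaken the function it serves. Here, however, expression has been measured directly throughout development. An assay able to resolve single transcripts finds nothing above knockout background, so these cells have no detectable supply to lose.

The analysis will proceed in the standard way:

1. Measure soma area and dendritic length blind to genotype, sampling matched regions of the ganglion.
2. Average each measure by subtype within each mouse, and treat the mouse as the replicate.
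3. Report the knockout minus control difference for each subtype, with its confidence interval.
4. Count neurons to check for cell loss.

We expect direct effects to be confined to the two larger subtypes.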